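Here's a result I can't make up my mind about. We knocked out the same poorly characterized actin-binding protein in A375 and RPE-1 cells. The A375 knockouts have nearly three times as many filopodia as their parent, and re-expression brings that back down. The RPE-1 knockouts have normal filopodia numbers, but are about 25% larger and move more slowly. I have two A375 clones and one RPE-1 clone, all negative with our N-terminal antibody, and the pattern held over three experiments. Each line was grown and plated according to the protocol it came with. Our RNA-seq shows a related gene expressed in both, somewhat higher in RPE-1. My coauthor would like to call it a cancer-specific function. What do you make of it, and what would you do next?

I wouldn't call it cancer-specific yet. These lines also differ in lineage and culture conditions, and one RPE-1 clone could be large and slow by chance. The rescued A375 phenotype is convincing. I'd proceed in this order:

1. Compare both lines in the same medium, coating, density and time after plating, since these all affect filopodia. Strong adhesion can mask extra filopodia in fibroblasts and might in your larger, slower RPE-1 cells, so compare parents and knockouts on both fibronectin and poly-L-lysine, staining vinculin for enlarged adhesions.
2. Sequence the RPE-1 edit and use a C-terminal antibody or mass spectrometry, since a truncated protein could escape your antibody.
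3. Rescue that clone, check its ploidy, and test two more clones or a knockout pool.
4. Deplete the related gene in parental and knockout RPE-1. Extra filopodia only after losing both would support redundancy.

If the difference survives, call it cell-context-dependent. A cancer claim needs several melanoma lines and normal melanocytes.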